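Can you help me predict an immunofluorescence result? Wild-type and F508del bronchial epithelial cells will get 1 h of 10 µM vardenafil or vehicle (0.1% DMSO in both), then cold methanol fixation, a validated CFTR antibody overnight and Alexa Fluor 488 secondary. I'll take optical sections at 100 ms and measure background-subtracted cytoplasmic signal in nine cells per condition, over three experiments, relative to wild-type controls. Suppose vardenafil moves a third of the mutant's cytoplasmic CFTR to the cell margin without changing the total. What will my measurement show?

Methanol fixes and permeabilises the cells, letting the antibody reach both internal and surface CFTR. At a fixed, unsaturated exposure, background-subtracted fluorescence in an optical section is roughly proportional to the CFTR in the region you draw. Protein that moves to the margin therefore leaves a cytoplasmic region that excludes the cell edge, even though the total stays constant.

Could DMSO shift the baseline? It can assist F508del folding at concentrations of a few percent, but 0.1% for an hour is far below that, and both drug and vehicle wells receive it, so it won't account for a difference between them.

Expect the treated mutant's cytoplasmic signal to fall to about two-thirds of the vehicle-treated mutant's, with a brighter rim. Normalising to wild type divides both by the same number and preserves that ratio. If mutant vehicle cells read 1.0 relative to wild type, treated cells will read about 0.67, and if they start at 0.6, about 0.4. Individual cells will vary, but the experiment means should centre on a drop of roughly 33%.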